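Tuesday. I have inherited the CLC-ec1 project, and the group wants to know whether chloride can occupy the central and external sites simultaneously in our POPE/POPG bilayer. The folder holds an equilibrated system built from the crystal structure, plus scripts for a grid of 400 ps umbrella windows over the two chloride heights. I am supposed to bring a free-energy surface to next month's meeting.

What holds these ions? Partly F357's backbone amide. Its ring points away, but its χ1 couples to that amide, so occasional flips in such brief windows could wash out the two-ion minimum. Crystal coordinates won't protect me, since the preferred angle shifts with loading.

I'll inspect every lining residue's torsions first. Assuming F357 is the slow one, I'll run the grid twice, restraining χ1 near −160° and then −70°, with separate WHAM analyses and unrelated zeros. Then I'll umbrella-sample χ1 at each fixed occupancy. Whichever rotamer stabilizes the pair should also be favored by it.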